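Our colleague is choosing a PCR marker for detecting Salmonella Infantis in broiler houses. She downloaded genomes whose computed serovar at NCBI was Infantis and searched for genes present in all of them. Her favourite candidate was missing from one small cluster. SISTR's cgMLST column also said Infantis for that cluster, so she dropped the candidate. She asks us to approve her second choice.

Rerun SeqSero2 locally on all the genomes before discarding that marker. Stored calls do not always reproduce, and the cluster could be another serovar that the assay ought to miss. The cgMLST label cannot decide this, because it names the nearest reference even when antigens differ.

If the calls conflict, build a tree of the disputed antigen locus with references for both serovars, and cluster allele profiles and gene content separately. Remove the group from the target set if these and the local calls all contradict its stored name, then reassess the marker.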